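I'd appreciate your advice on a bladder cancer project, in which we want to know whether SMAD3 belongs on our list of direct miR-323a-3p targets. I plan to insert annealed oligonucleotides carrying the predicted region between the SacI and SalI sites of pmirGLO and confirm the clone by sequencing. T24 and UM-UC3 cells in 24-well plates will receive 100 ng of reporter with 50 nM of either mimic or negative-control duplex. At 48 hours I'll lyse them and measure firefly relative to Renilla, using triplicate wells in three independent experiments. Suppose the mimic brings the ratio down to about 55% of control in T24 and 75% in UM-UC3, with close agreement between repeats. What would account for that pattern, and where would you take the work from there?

The mimic and control wells receive the same plasmid and the same amount of duplex, so transfection stress and competition for Argonaute should be broadly matched. Because pmirGLO carries both luciferases, differences in plasmid delivery, cell number and lysis largely cancel in the ratio, even if the mimic slows growth.

What need not cancel is an effect on one luciferase alone. Firefly and Renilla have different promoters and transcripts, so the mimic could act through a chance site in the vector or indirectly shift PGK relative to SV40 promoter activity. To explain the whole result, it would have to lower firefly selectively by 45% and 25%, or raise Renilla by about 80% and 33%. Small shifts of this kind are plausible and matter more for the weaker UM-UC3 result, but nothing given points to one as large as that in T24. By contrast, both reductions are ordinary for a functional miRNA site.

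A separate limitation is that a short insert exposed to 50 nM mimic may respond more readily than the same site within the native transcript. That affects how far the result extends to endogenous SMAD3.

The likeliest explanation is that miR-323a-3p represses the reporter through the inserted SMAD3 sequence in both lines. The difference in strength could reflect mimic uptake, Argonaute loading or endogenous miRNA levels. The next step is to repeat the assay alongside a seed-site mutant and empty pmirGLO, each with mimic and control, inspecting the raw signals as well as the ratios. Repression should largely disappear with both constructs, whereas persistence would indicate an effect outside the predicted site. If it disappears, and endogenous SMAD3 protein falls with the mimic, SMAD3 belongs on the direct-target list. Until then, it is a probable target.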